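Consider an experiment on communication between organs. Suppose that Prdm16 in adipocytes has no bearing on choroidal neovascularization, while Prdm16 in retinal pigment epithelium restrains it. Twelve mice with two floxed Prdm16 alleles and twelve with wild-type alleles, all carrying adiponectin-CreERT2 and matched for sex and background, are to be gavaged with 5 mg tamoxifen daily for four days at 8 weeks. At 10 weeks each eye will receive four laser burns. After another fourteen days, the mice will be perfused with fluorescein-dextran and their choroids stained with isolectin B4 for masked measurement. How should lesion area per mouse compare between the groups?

Since only Prdm16 in the pigment epithelium matters under your assumptions, the comparison turns on whether the driver deletes it there. Tamoxifen reaches the eye, so if adiponectin-CreERT2 were active in that layer, the floxed mice would lose a local restraint and develop larger lesions, which you might wrongly credit to fat. Your Cre-positive controls would not reveal this, because they have no floxed alleles to lose.

For that to shift the mean, though, a substantial fraction of the pigment epithelial cells around the burns would probably have to lose both alleles. Adiponectin drivers are among the most selective for adipocytes, and trace adiponectin expression in ocular tissue would not imply enough CreERT2 for widespread recombination during a short pulse. The timing helps too: dosing ends about ten days before the laser, so little drug should remain to act on any promoter activity induced by the injury. Deletion in orbital fat would still be adipocyte deletion, which you have supposed irrelevant. I think meaningful ocular deletion is unlikely.

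Tamoxifen or Cre activation could also affect the wound response, but both groups receive the same dose and carry the same transgene, so any such effect should be shared.

I would expect about the same lesion area per mouse in both groups, with a ratio near one and differences within sampling scatter. The pigment epithelium should keep its Prdm16 and restrain vessel growth equally in both, so the design can go ahead as it stands.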